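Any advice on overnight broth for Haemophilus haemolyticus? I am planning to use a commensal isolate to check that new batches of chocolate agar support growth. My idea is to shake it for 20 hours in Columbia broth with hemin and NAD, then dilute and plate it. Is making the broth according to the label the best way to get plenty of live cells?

Compare starting pH values first. In supplemented brain-heart infusion, H. influenzae Rd KW20 yields some four times more live cells at 18 hours from pH 9.0 than from 7.5. That advantage might extend to your species, broth and schedule.

Prepare both pH values using NaOH, supplement freshly without ornithine, and inoculate equally on three different days. Take pH readings and plate counts in early stationary phase and at 20 hours. If 9.0 reliably leads at harvest, switch. If it doesn't, keep 7.5, and harvest sooner if viability slips overnight.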